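Truncation mapping is meant to identify the parts a protein needs. Occasionally, short deletions destroy function while a longer one brings some back. The leftover portion possibly misfolds or obstructs the rest, making an optional region seem indispensable.

Enhancer mapping has a similar trap. Destroying one factor's binding sites can switch a reporter off because a repressor is now free to act. Destroying the repressor's sites as well switches it on again.

In both, a further loss reveals an ability that seemed absent.

**Exercise**

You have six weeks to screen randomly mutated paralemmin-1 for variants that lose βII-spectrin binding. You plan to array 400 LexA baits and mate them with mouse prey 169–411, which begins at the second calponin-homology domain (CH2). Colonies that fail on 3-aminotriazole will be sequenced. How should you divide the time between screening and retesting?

**Solution**

The schedule assumes that a partly shortened protein is fully active, but retained material can hold activity down. Like the leftover portion or the repressor sites, the first helix of CH2 remains, probably masking the binding site. Wild-type bait will barely register, so harmless variants may fail and swamp your retests.

Reserve the opening weeks for a prey starting inside CH2. Removing only CH1 gives a weak interaction, while removing this helix too, in 185–411, gives growth at 100 mM. Titrate both preys with wild-type bait across 0–200 mM. Screen with 185–411 at a dose that wild type comfortably tolerates, and budget retests from a pilot plate.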